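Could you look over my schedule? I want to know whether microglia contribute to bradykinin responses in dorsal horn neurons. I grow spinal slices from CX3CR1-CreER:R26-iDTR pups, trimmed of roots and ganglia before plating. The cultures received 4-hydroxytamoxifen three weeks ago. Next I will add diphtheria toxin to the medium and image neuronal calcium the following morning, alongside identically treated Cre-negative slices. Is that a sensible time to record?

Yes, record the next morning. Such early testing causes trouble in living mice of this line, because the toxin also kills dorsal root ganglion macrophages, which can promote pain themselves. Those experiments wait until day 3 for the macrophages to return. Your slices were separated from the ganglia before any treatment, so losing those cells cannot explain a change in signal.

Image both genotypes with the same bradykinin application, then fix the slices and stain for Iba1 to confirm depletion. Compare responses between genotypes, treating each donor pup as one replicate.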